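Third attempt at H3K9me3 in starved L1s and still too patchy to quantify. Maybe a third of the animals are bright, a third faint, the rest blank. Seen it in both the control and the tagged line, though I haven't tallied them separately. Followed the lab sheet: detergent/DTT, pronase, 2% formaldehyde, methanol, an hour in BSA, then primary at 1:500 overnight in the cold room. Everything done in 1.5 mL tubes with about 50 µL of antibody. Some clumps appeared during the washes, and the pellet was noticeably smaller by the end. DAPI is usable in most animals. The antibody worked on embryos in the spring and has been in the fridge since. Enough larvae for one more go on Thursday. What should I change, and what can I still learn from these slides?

My best bet is uneven permeabilisation, made worse by clumping. Usable DAPI doesn't rule that out, because it gets through cuticle that excludes antibodies. Ageing antibody is less likely, as it would tend to dim every animal.

Look over the existing slides first:

- Tally bright, faint and blank animals by genotype. Similar proportions support a technical cause. Unequal ones can be technical too, since strains can need very different pronase times even without a known cuticle defect.
- Check whether signal is strongest near breaks and absent from intact animals, which points to poor access.
- See whether blanks sit inside clumps, which points to poor mixing.
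- Compare DAPI in the blanks. Ragged or missing nuclei suggest overdigestion, in which case shorten the pronase.

On Thursday, I'd split each genotype so that everything doesn't ride on one digest:

- Use fresh detergent/DTT and pronase, mixing gently throughout the digest. Judge each strain's time by eye, checking 1 to 2 µL under the dissecting scope every few minutes. Stop most of the tube when fragments and dust-like single cells start to increase, roughly 7 to 30 minutes in 15 mg/mL pronase, and take small portions a little earlier and later. Stop each with cold washes, ideally in medium containing serum. Most larvae should remain recognisably whole, with a few fragments.
- Fix for about 10 minutes in fresh 2% formaldehyde, since long fixation limits access. Resuspend fully before adding fixative or methanol so that clumps don't set.
- Use low-binding tubes and tips, with 0.1% Tween or Triton in the washes. Spin at about 1,000 to 2,000 g for 2 minutes and leave some liquid above the pellet. This should reduce both clumping and losses.
- Keep the primary at 1:500, but use 200 to 300 µL with gentle rotation, because 50 µL barely mixes in those tubes.
- Add an antibody against total H3 from another host species. Animals blank for both were inaccessible, while H3-positive animals lacking H3K9me3 suggest an epitope, antibody or biological difference.

Keep some larvae back to freeze-crack on poly-L-lysine slides as your fallback, and include a few embryos to confirm that the antibody still works.

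The current slides can show the nuclear pattern in well-stained animals, but I wouldn't compare intensities from them, since picking the bright ones would bias the result.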